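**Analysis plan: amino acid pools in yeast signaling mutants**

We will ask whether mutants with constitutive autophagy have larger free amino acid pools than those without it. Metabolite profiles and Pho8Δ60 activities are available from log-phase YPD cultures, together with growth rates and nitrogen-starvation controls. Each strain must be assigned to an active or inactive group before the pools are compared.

**Basis.** Activated Pho8Δ60 builds up through vacuolar delivery and is thinned by growth, approaching flux × doubling time / ln 2 above background. Rapidly dividing active strains may thus resemble wild type and enter the wrong group, blurring the metabolite comparison. Neither growth matching nor a control in starved, barely dividing cells prevents this.

**Measurement.** We will assign groups after arrest. Triplicate log-phase cultures of every strain, including wild type, will receive 200 mM fresh hydroxyurea at OD600 0.3, in YPD and synthetic medium. We will record OD and assay protein-normalized activity at zero, four and eight hours, with untreated cultures in parallel.

**Assignment.** Active strains must show rising activity against a stable wild type, retain Sch9 Thr737 phosphorylation as evidence of TORC1 activity, and require Atg17 but not Atg19. Strains remaining flat will be provisionally inactive. Runs in which wild type rises, and negatives from dividing cultures alone, will stay unclassified.

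**Limits.** Arrested cells can gain mass, so values will not serve as absolute fluxes. Since only one Atg13 allele underpins the method, we will check representative assignments by electron microscopy of untreated pep4Δ derivatives.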